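How much can position tell you about identity? When plasma is sorted by size, a fat-linked oligonucleotide drug travels where albumin does, suggesting that albumin carries it. Yet the peak can persist without albumin, possibly because scarcer proteins of similar size bind the drug.

In selections for self-cutting DNA, researchers collect a fast-moving gel band as the cut product. Salt lets some intact strands fold compactly and run there too, so inactive sequences are rewarded. In both cases, several things fit one measurement and the expected one gets the credit.

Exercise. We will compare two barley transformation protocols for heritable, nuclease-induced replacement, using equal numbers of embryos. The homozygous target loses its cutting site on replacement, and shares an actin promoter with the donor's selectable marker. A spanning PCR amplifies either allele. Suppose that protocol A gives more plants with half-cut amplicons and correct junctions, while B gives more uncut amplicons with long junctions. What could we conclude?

Solution. The protocols would be scored on band patterns that several kinds of plant can produce, which inflates the count of the desired kind. The correct junction corresponds to the albumin-sized peak or the fast band. Its hidden contributor is donor that has recombined through the actin promoter and landed elsewhere. Changes that miss the germline add further false candidates. A could therefore appear to win while delivering fewer heritable events.

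Unlike folded DNA, these junctions are real sequences, so cleaner sample handling won't remove them. Inheritance must decide. From both protocols, advance fully resistant plants first, accepting long junctions, which can accompany true targeting. Sparse evidence favours these plants, probably because losing both sites signals vigorous early cutting. Fill remaining places with half-cut plants. Genotype about twelve selfed offspring each for the junction and loss of the original allele, verify the locus, and compare only confirmed events.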